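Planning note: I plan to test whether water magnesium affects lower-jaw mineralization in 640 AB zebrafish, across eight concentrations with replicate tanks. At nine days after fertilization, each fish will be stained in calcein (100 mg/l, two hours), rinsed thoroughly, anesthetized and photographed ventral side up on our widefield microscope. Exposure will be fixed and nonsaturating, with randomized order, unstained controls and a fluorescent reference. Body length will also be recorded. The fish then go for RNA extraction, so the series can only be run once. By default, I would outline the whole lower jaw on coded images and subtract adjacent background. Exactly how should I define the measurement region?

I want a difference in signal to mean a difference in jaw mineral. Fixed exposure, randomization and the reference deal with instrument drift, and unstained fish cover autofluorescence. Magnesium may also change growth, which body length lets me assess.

Would a whole-jaw outline include anything bright that is not mineral? Cartilage and soft tissue stay largely dark, so they add little to a background-subtracted sum, and swallowed dye lies well behind the jaw. That leaves the skin. Limited experimental evidence, rather than anything in this plan, indicates that breeding tubercles on the jaw can take up calcein, but they only form at around four weeks. My fish are nine days old, so there are none to exclude, and the images themselves would show any bright surface spots. Deeper bones may add some blur, but the ventral view puts the jaw nearest the objective and in focus.

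Tracing only bright bone would make my boundary depend on the outcome, which an anatomical outline avoids. I will keep the default: on coded images, outline the whole lower jaw from the symphysis to both jaw joints, close it with a straight line, and subtract area times mean adjacent background from the summed intensity. I will use one staining medium for all groups, since calcein also binds magnesium.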